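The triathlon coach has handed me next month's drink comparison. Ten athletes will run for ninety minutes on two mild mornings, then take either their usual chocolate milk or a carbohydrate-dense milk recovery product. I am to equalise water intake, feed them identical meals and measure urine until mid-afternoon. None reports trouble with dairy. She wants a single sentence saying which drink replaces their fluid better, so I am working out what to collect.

Her sentence depends on where the water goes. Being comfortable with dairy does not exempt these athletes: after prolonged running, flavoured milk is incompletely absorbed, and some people get diarrhoea. If I use only (intake − urine)/intake, that lost water will appear as retained, and I could claim no more than an upper bound.

Does having everyone try both rescue me? It does only if stool water is equal on both days. I expect less urine and more malabsorption from the concentrated product. It might also produce more stool, but there is little evidence, so I cannot assume that its advantage either survives or disappears.

I need a stool sheet running for exactly as long as the urine collection, listing each movement, its consistency and its approximate mass. No movement goes down as zero. I will also ask about diarrhoea later that day.

Then I will put the lower-urine drink's average urine saving next to its average extra stool. If the stool difference is small by comparison, the coach gets her winner. If it rivals the saving and I cannot measure and subtract stool water, my sentence will say that the ranking is unresolved.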